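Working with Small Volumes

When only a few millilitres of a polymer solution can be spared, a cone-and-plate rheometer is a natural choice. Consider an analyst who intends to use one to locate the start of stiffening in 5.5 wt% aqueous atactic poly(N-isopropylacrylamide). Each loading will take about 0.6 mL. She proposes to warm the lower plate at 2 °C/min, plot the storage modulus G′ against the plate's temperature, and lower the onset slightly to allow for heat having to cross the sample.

An allowance of this kind presumes that fast heating makes the onset read high. In a cup-and-bob fixture, this same solution does the reverse: G′ begins rising at a lower recorded temperature at 1–2 °C/min than it does on slow ramps, and 0.2 °C/min is the rate to use. The outcome is not uniform across laboratories, and whether it carries over to a cone and plate remains open. If it does, the analyst's allowance would add to her error.

She should therefore choose the rate by measurement. With the frequency fixed and the strain in the linear range, where it does not affect the moduli, she runs ramps at 0.2 and 2 °C/min and repeats each to find the scatter. Every ramp needs a new loading, so that earlier heating is not mistaken for an effect of rate. The four runs consume less than 3 mL.

Matching onsets, with the necessary features of the curves intact, justify keeping the faster ramp. If the onset shifts either way or features disappear, she reduces the rate until the onset is constant and the features return, and adopts that rate.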